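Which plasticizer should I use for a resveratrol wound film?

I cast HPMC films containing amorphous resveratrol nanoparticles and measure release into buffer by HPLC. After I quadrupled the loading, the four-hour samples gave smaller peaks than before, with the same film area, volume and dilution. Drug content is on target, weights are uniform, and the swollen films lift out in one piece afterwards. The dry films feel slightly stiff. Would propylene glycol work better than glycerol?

Smaller peaks can arise when water enters the film and the amorphous particles dissolve faster than drug can diffuse out. The gel becomes supersaturated, and drug precipitates in a less soluble form. More particles can bring this on sooner, so the absolute amount released may fall despite correct content and uniform weight.

Changing plasticizer leaves that persistent gel in place, so change the main polymer first. Cast your high loading in hydroxypropyl starch and in pregelatinized starch, with both HPMC loadings as controls. Time complete disintegration in your buffer, and plot full release curves as percentages and as mass per area. You want a film that breaks up earlier and keeps releasing. Small additions of polyvinyl alcohol or alginate can wait, even if they improve a lightly loaded film.

This explanation is inferred from limited evidence, so test it for resveratrol. Compare total dose per volume with measured solubility to exclude a saturated bath. Then assay the spent film to see whether the missing drug is still there, and look for crystals by X-ray diffraction.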